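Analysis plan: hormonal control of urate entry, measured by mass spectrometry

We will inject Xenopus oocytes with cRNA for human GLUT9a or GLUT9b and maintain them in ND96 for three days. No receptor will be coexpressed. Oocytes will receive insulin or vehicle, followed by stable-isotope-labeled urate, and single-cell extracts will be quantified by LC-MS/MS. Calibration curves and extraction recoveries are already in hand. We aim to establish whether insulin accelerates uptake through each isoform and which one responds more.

Insulin treatment and uptake will both take place in K⁺-free isotonic medium. The experiment depends on the oocyte's own insulin receptor, and even the 2 mM K⁺ in ND96 can conceal a severalfold response. A more sensitive detector cannot recover stimulation that never occurred.

1. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. After expression in ND96, rinse the oocytes into this medium.
2. Pretreat for 30 minutes with vehicle or insulin from 50 nM to 1 μM. Measure uptake for 60 minutes at 25°C, shortening this if stimulated uptake is not linear.
3. Run ND96 in parallel. Give each buffer its own untreated and water-injected groups.
4. Include OAT10 as a responder and URAT1 as a nonresponder, preloading both with their counter-anions.
5. Test 50 μM LY294002, which should nearly abolish stimulation. Include an inhibitor-only group, because basal uptake also falls.
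6. Confirm increased phospho-Akt and phospho-ERK before accepting any negative result.
7. Subtract the matching water-injected background to obtain basal uptake B and stimulated uptake S. Report S/B and S − B for each isoform, naming the buffer with every ranking.

Both measures are necessary because removing K⁺ can shift baselines unequally. An isoform with a higher baseline can gain just as much urate while showing a smaller fold change, and the apparent ranking may reverse between buffers.

Conclusions will concern the capacity of urate uptake to respond. This unphysiological medium cannot establish effect sizes or rankings in vivo, and findings may not extend to efflux or other substrates. Enhanced signaling is the proposed explanation, but voltage changes and direct K⁺ effects on the transporter have not been excluded. We will therefore compare phospho-Akt and membrane potential across buffers.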